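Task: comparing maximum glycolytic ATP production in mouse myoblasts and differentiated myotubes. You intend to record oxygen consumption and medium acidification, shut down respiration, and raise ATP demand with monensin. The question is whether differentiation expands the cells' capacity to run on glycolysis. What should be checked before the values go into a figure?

Acid released after these drugs need not all come from the sugar supplied. In MCF7 cells, wells without sugar can register roughly a sixth of the glucose capacity despite standard corrections, even after a clean baseline. Muscle cells need their own test, at both stages.

**Check:** Starve cells and cell-free blanks for 25 minutes. Supply either 10 mM glucose or only 2 mM glutamine, then rotenone and myxothiazol at 1 µM each, then 100 µM monensin.

**If glutamine wells match blanks:** Provided the cells remain attached and glucose wells respond, calculate normally.

**If they are clearly higher:** Report this floor, and present glycolytic capacity, total capacity and flexibility before and after deducting it. The deduction only tests sensitivity, because the signal might be real glycolysis from glycogen.

**If the deduction changes your conclusion:** Compare lactate with proton output over one post-drug interval under both fuels. Exclude acid that clearly exceeds lactate from the affected wells, and retain values where the two agree about one to one.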